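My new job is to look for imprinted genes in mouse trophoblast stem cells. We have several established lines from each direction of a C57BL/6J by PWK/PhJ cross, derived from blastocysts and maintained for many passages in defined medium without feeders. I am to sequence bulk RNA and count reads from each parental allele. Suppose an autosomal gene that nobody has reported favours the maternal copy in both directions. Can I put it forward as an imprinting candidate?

A new maternal call in trophoblast makes me pause. In dissected late mouse placenta, some genes expressed by maternal cells near invasive trophoblast keep a strong maternal bias after correction against bulk maternal tissue, most likely because the mother's RNA is still being counted. With that material, I would hold the gene back as unresolved.

These lines, though, came from blastocysts and have been passaged on their own. There is no decidua or maternal blood in the dish, and there are no feeders to contribute another mouse's alleles. The transcripts belong to the embryo's lineage, so the ordinary analysis applies.

1. I will align reads in a way that accounts for both strains' variants, then count alleles at informative sites in each gene, keeping genes with adequate coverage.

2. I will take the C57BL/6J allele fraction when that strain was the mother and subtract its fraction when it was the father. The score runs from −1 for fully paternal to 1 for fully maternal, and a simple strain preference cancels. I have no contamination term to subtract.

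3. I will test for a parent-of-origin effect with independent lines as replicates, adjust for multiple testing, and apply an effect-size threshold chosen beforehand. Maternal and paternal calls get the same standard.

4. I will analyse X-linked genes separately, since female trophoblast normally silences the paternal X and male lines have only a maternal one.

5. I will check that the lines agree and that neither a chromosome gain nor a loss explains the imbalance. Then I will confirm the bias with an independent assay, such as pyrosequencing of cDNA alongside genomic DNA.

If the gene passes the screen, I will put it forward as a maternally expressed imprinting candidate in these cells and validate it like any other.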